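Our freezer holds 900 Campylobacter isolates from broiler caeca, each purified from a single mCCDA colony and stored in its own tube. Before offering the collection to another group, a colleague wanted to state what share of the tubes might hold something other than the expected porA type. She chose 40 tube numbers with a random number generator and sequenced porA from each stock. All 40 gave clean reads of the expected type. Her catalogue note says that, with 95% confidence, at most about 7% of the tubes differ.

Her calculation is appropriate. Matching isolates become misleading when they are used to describe a bird's caecum or all the growth on a plate. Colonies that can be picked may be an unrepresentative part of either population, so abundant types can go unseen however many are typed. A question about those populations calls for deep amplicon sequencing of the sample and a whole-plate sweep.

Here the population of interest is the 900 tubes. Each contains a purified isolate, each had the same chance of selection, and every selected tube gave a result. Whatever the original picking favoured is simply part of the collection she is describing.

The usual bound therefore applies. If a fraction p of the tubes held other types, the chance of missing them in 40 draws would be about (1 − p)^40. Setting this to 0.05 gives p = 1 − 0.05^(1/40), or 7.2%. Sampling without replacement makes that slightly conservative. The note can go out as written, with no further laboratory work.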